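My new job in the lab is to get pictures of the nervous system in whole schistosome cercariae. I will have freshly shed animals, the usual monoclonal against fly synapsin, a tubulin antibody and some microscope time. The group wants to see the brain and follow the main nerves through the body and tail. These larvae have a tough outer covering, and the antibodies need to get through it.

I need to let antibodies in while keeping their targets intact. That rules out Proteinase K, which harms synapsin staining, most likely by destroying the epitope. Instead, I'll give the animals 2 hours in 4% formaldehyde, a rinse, and 20 minutes in PBS containing 1% SDS.

Tubulin could fool me, since even a short digest often leaves its flame cell signal brilliant and its nerve signal gone. I would be tempted to blame penetration and digest longer, which cannot bring an epitope back. I'll keep protease out and check the cords directly.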